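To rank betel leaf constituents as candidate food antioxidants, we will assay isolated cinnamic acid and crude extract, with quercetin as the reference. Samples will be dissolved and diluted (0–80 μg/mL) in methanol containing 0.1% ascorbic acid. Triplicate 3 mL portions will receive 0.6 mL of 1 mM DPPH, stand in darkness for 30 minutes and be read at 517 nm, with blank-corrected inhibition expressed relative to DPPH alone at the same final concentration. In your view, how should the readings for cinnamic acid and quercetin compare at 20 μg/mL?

Let's go through what is in the tube and ask what each component does to DPPH. Quercetin readily reduces it through its phenolic hydroxyl groups. Cinnamic acid has no phenolic hydroxyl, so on its own it should barely change the purple colour. Darkness simply limits light-driven fading.

Could methanol inflate the activity? It would have to remove a substantial share of the colour in 30 minutes, but DPPH is stable in methanol over that period, and our reference matches the dilution. We can dismiss that.

The methanol also contains ascorbic acid, however, which reduces DPPH rapidly. At 0.1% weight per volume we have 1 mg/mL, so each 3 mL portion holds 3 mg, or about 17 μmol. We add only 0.6 μmol of DPPH. Each ascorbic acid molecule can reduce about two radicals, giving us nearly sixty times the capacity needed to bleach the tube. More than 98% would have to degrade before any DPPH survived. Because we also dilute in this solvent, that excess is present at every sample concentration, including zero.

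Does blank correction rescue us? Subtracting a sample blank removes the sample's own absorbance, but cannot restore consumed radical. If our DPPH reference is made in plain methanol, every sample looks fully active. If it contains the ascorbic acid solvent, it bleaches too, and we divide by almost zero.

At 20 μg/mL, then, we should expect cinnamic acid and quercetin to read essentially alike: both pale yellow, with roughly 95% or greater apparent inhibition against DPPH in plain methanol, and no dose response. We cannot rank them that way. We should remake stocks and dilutions in plain methanol, keep ascorbic acid as a separate positive control, and confirm that the zero-sample tube stays purple. Quercetin should then give strong inhibition and cinnamic acid little or none.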